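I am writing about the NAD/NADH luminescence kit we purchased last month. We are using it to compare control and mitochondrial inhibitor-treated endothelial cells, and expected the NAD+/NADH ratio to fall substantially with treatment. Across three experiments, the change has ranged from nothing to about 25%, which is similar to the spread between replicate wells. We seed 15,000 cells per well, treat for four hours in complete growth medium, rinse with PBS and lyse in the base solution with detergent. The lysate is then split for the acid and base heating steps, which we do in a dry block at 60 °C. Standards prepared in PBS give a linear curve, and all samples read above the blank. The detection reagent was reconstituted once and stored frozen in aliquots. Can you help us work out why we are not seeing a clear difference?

My best bet is that your medium is masking the shift. Many endothelial media contain pyruvate, which lets these highly glycolytic cells regenerate NAD+ despite respiratory inhibition. Treat in fresh pyruvate-free medium, ideally with dialysed serum.

Next is the rinse, since the ratio can change within seconds to minutes of removing medium. Handle a few wells at a time, rinse briefly with ice-cold PBS and lyse immediately.

Third, uneven heating or incorrect pH can leave the unwanted nucleotide intact, which PBS standards would not reveal. Take pure NAD+ and NADH separately through both treatments: acid should destroy NADH, and base should destroy NAD+. If either persists, check the acid and base solutions and heat for the full 15 minutes in sealed PCR tubes in a thermocycler. Prepare standards in the final neutralised buffer, and check that NADH, the weaker signal, sits well within the curve. If it is low, double the cell input.

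To separate these, run one plate comparing vehicle, your inhibitor and 1 µM rotenone, with and without 1 mM pyruvate. A shift only without pyruvate implicates the medium, while a response only to rotenone points to your inhibitor's dose or stock. Complex I inhibitor doses borrowed from another line or species can be too low, so in that case titrate to the lowest dose that abolishes maximal (FCCP-stimulated) respiration in your cells. No shift anywhere suggests sample processing.

If it remains unclear, confirm inhibition by oxygen consumption and measure the medium's lactate/pyruvate ratio, or send us your raw readings.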